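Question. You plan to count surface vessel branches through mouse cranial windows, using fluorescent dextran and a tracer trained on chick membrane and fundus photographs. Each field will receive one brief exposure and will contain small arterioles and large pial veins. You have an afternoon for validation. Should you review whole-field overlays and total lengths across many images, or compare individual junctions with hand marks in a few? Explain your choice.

Model answer. Photobleaching is the usual worry, but one brief exposure leaves little opportunity for it.

More important is that the tracer will work outside the class of images that taught it. Any rule fitted to one class tends to make another seem more like it than it is. For example, rates learned from all-DNA strand exchange overpredict speed roughly tenfold or more when one partner is peptide nucleic acid, probably in part because stronger pairs must be broken.

Here the borrowed expectation concerns what a vessel looks like. A large fluorescent vein might be interpreted as several smaller vessels, making vein-rich fields seem highly branched. For cranial windows this is only a suspicion.

Its basis is that in skinfold chambers such a tool can fill a thick vessel with false connections and count single forks more than once. The connections are short, so branches can reach about ten times the manual figure while length and general appearance remain satisfactory. The first option could therefore pass a badly wrong count.

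Choose the second, beginning with the widest veins. Mark their junctions without the overlay, and include a fine-vessel region for comparison. A sound trace should show one centerline and one marker at each fork. If extras are frequent, count manually or retrain.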